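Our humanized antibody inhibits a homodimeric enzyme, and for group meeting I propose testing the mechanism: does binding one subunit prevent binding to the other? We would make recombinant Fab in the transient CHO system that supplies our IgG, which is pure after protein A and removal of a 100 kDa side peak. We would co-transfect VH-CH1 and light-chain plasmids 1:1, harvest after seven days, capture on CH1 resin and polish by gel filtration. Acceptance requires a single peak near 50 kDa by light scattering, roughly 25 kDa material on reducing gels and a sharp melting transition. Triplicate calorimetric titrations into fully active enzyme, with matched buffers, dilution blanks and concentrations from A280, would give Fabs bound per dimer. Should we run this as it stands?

I need to distinguish one Fab per dimer from two, and calorimetry gives that number only if both active concentrations are right. The enzyme is fully active, and matched buffers and blanks cover stray heats. A280, however, counts all protein in the syringe, so I need to know what the two chains can become.

Light chain can be secreted alone or as dimers, but those lack CH1 and should pass through the resin. Unpaired VH-CH1 would be captured. Normally the cell retains it until a light chain arrives, but does that hold for this antibody? Our IgG has a 100 kDa side peak that survives protein A, which fits two heavy chains without light chains. I haven't established its identity, but it warns me that this heavy chain may escape unpaired.

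The equivalent Fab by-product would be a VH-CH1 dimer. It could bind CH1 resin, coelute with Fab at about 50 kDa and reduce to 25 kDa chains. A sharp melt wouldn't exclude it, since its transition could overlap or be faint. The size difference that cleans up our IgG would be gone, and every acceptance test could pass.

Such a dimer probably wouldn't bind the enzyme. If it made up a third of the protein, a true stoichiometry of one would read as 1.5, and at half it would read as two. I could then reject the mechanism wrongly, with triplicates agreeing perfectly. Extra light-chain plasmid might reduce the problem but wouldn't guarantee its removal.

I won't run this unchanged. I'll add a light-chain affinity step after CH1 capture, so that retained molecules must carry both chains, and confirm the heterodimer by non-reduced intact mass spectrometry before titrating.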